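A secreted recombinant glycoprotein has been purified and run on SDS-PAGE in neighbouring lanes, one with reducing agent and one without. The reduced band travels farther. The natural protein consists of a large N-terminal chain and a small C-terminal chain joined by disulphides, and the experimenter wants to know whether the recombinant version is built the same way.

Let L and S be the masses of the large and small regions, including glycans. Unreduced, the molecule weighs essentially L + S, cleaved or not. Reduction breaks disulphides and spares peptide bonds. Cleaved protein therefore falls to L and loses its original C-terminus, while uncleaved protein keeps both mass and C-terminus.

A gel reports mobility, which also depends on shape and SDS binding. Thus, apparent loss = true loss + an unknown mobility term. That term can imitate S: soluble, truncated α2δ-1 from HEK293 cells can run about 20 kDa lower when reduced despite being mostly uncleaved. Other proteins need their own test.

The test must bypass mobility. Calculate the minimum S from sequence, then measure unreduced minus reduced mass by mass spectrometry. A difference near zero supports one chain, and a difference near S supports two. Also blot both conditions for the C-terminus, retaining small products. Signal in the reduced main band marks uncleaved protein. This argument assumes complete reduction, so repeat with denaturant if the answers conflict. Neither measurement gives exact proportions.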